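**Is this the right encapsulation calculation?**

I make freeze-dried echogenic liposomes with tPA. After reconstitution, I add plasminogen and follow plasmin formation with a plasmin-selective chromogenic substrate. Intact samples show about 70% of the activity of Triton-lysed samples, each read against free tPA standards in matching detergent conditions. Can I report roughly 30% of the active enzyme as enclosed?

**Best answer:** Readings like yours arise when lysis lets hidden enzyme meet its substrate. The comparison can fail when tPA is assayed directly with a small peptide, which enclosed enzyme may also cleave. You would then measure the activity that survives excess PAI-1 but disappears with detergent plus PAI-1. Labs disagree on the extent of that access, so check it if you switch assays.

Your signal, however, requires tPA to meet plasminogen, a protein excluded from intact liposomes. With detergent effects already covered by your standards, go ahead: 100 × (lysed − intact)/lysed gives about 30%.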